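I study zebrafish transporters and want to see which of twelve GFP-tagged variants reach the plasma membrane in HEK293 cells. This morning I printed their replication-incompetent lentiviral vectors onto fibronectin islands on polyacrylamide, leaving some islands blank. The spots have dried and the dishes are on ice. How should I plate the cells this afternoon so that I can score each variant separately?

Pipette the suspension gently onto the dishes just as they are. Give them half an hour undisturbed at room temperature, then ease them into the incubator with the plating medium still on. Skip the customary prerinse and the wash to remove floaters. Dried vector tends to stay in place, and either wash may shift one variant onto another's island, confusing your localisation scores. The evidence is thin, so count the share of green cells on your blanks, and use a wash only if it beats an unwashed sister dish.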